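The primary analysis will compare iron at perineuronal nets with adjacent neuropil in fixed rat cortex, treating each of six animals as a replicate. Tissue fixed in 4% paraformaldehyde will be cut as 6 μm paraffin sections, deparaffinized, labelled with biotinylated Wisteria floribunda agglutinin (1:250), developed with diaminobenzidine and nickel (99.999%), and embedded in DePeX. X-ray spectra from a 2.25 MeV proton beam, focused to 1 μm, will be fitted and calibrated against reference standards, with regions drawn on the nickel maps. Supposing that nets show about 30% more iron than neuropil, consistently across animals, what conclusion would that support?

Let's follow the iron from the cortex to the spectrum. Fixation, solvents and staining washes can remove or relocate loosely bound iron, while ferritin iron and other tightly bound forms survive better. Nets and adjacent neuropil go through the same baths, so we have a fair comparison of the iron that remains, though not necessarily of the living concentrations.

Next we deposit nickel and diaminobenzidine specifically on the nets, which could bring iron along. Tissue iron is roughly tens of micrograms per gram dry weight, so a 30% excess needs something like 10 micrograms per gram. Nickel of this purity carries at most about ten parts per million of iron. Even a deposit amounting to 1% nickel would bring only about 0.1 micrograms per gram at that ratio. We would need around a hundredfold selective enrichment, or substantial contamination from another reagent, and nothing here suggests either.

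Then we generate and count the X-rays. Iron K-alpha is at 6.40 keV and nickel K-alpha at 7.48 keV, far apart for a detector resolving roughly 0.15 keV. Nickel's tail and small escape peaks are handled in ordinary spectral fitting. Nickel X-rays can excite iron, but in a 6 μm section nearly all leave without being absorbed, so this enhancement should be far below 30%. DePeX attenuates iron X-rays only slightly, and similarly over neighbouring regions. Drawing regions on nickel also avoids selecting them for high iron, while any mixing with neuropil at their edges tends to dilute the contrast.

We can therefore conclude that WFA-positive net regions contain about 30% more retained iron than adjacent neuropil in these fixed, processed sections, consistently across six rats. The stain is unlikely to explain that difference. The result supports an association of iron with nets, without identifying its oxidation state, binding partner or any protective function.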